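Whatever a collection step leaves behind may differ systematically from what it keeps. That links two things I've been reading. Clarifying juice before a color assay for antioxidants lowers the readings, probably by removing compounds bound to pulp. The loss varies between samples, so even comparisons are distorted.

The other concerns pathogen proteins associated with compartments inside leaf cells. Someone who keeps only the finest centrifuged material could decide that there is little association. Most of the recoverable signal lies in the coarser pellet, probably because the coat used to capture those compartments persists on larger ones.

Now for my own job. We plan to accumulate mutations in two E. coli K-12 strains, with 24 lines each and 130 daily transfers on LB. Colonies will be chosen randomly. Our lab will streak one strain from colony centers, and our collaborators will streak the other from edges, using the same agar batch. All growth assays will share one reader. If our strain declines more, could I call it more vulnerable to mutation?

The two labs would be keeping different fractions, like people saving different pellets, and so, as with the juices, I can't expect the errors to cancel. The direction comes from what is known about E. coli: center picking leads to slower, more stress-tolerant lines than edge picking, probably because interiors starve while edges race outward. Even identical strains could give my supposed result. I couldn't claim a difference in vulnerability.

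Agreeing on one spot wouldn't be enough, since that spot would still select. I'll ask both labs to lift each random colony in its entirety at the same age, vortex it in 1 mL of phosphate-buffered saline until uniform, and promptly streak from the suspension. We'll do that from the first transfer, and compare the declines per generation.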